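Ammonium acetate evaporates cleanly in a mass spectrometer, which makes it a favourite buffer for watching proteins. Yet it slows the enzymatic building of iron-sulfur clusters, perhaps by tying up iron or obstructing an enzyme. Ammonium formate interferes less.

Albumin seems equally innocent in flow cytometry. At the levels found in blood, however, it can inflate the signal from proteins capturing their target on a cell surface, possibly through crowding, while negative controls reveal nothing.

The mechanisms may differ, but in each case abundance makes a bystander influential.

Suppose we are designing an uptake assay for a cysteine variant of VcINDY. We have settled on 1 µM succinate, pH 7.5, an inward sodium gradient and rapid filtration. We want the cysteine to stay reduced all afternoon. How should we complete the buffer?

Whatever protects that cysteine becomes our acetate or albumin, so numerous beside the substrate that weak interactions count. The tempting choice, several millimolar TCEP, brings three carboxylates to a protein that recognises two. Here the error runs downward, and we would blame the mutation for lost transport.

TCEP's size does not make it inert. At 5 mM it abolishes VcINDY uptake, probably by binding, whereas 0.5 mM does not. Begin with fresh 5 mM β-mercaptoethanol, which is also tolerated, or at most 0.5 mM TCEP. Because this is a variant, titrate your choice against freshly reduced, additive-free samples and protein-free blanks, holding pH, sodium and potassium constant. Adopt a concentration that leaves the initial rate untouched.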